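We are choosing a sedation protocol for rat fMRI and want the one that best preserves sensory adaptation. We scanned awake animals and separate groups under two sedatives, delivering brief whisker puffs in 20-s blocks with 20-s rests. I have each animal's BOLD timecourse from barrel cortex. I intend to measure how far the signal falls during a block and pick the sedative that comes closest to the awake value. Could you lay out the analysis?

A quick ranking by that fall could reject a sedative that leaves adaptation untouched. Each puff's response can end in an undershoot, which subtracts from the responses that follow. The first peak mostly escapes, while the plateau carries the accumulated loss. A drug that merely weakens the undershoot will therefore seem to reduce adaptation, even if you divide by the peak.

1. Convert each timecourse to percent change from the 4 s before onset, checking that the signal has recovered by then.
2. Average three windows per rat. Start with 4–6 s after onset (transient), 12–20 s (sustained) and 26–30 s (offset). Rat responses are generally faster than human ones, so adjust these on the trace pooled across groups, keeping the first window on the initial peak.
3. Compare groups on each window and on sustained minus transient.
4. If offsets may differ, compare sustained responses again among rats matched on offset. This is the crucial check. Supplement it with the regression sustained ~ group + transient + offset, remembering that adjustment can erase a real drug effect sharing a cause with the undershoot.
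5. Simulate an event of 1 for one second, then −0.20 for three seconds. Convolve it with a single-gamma filter peaking at 5 s, or earlier to suit your rats, and then with your puff train. Include no adaptation, vary only the negative amplitude to approximate each group's offset, and see whether your plateau gap appears. Read this qualitatively, since the parameters are not unique.

Unequal transients suggest that responsiveness or gain contributes. Equal transients, with a shallower offset accompanying the higher plateau, mean undershoot could explain the gap. Altered adaptation becomes more credible if the gap survives with comparable transients and offsets, judged by confidence intervals. Both effects can coexist.

Evidence for this approach is limited, so run the simulation with your own timing before choosing a drug. Undershoots can be vascular or neural and do not prove inhibition.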